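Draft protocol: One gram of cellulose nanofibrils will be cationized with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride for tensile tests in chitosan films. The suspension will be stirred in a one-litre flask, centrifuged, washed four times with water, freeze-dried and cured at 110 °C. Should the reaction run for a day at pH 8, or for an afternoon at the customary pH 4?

Comments: Washing precedes curing here, so the bath itself must make the coating stay. Any reagent that remains free is diluted away with each change of liquid.

At pH 4, that is the fate of nearly all this silane, probably because condensation lags, and the tensile tests would describe unmodified filler. Choose pH 8, which gives wash-resistant cationic fibrils along with some aggregates:

1. Mix 33 g of 3 wt% fibrils with 133 mL methanol for 30 minutes.
2. Stir 83 mL of 42 wt% methanolic silane in 333 mL water at pH 8 for two hours.
3. Combine, confirm pH 8 and stir for 24 hours at room temperature before the planned workup.
4. Inspect for aggregates by electron microscopy, and verify a positive zeta potential after ethanol washing, against untreated fibrils.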